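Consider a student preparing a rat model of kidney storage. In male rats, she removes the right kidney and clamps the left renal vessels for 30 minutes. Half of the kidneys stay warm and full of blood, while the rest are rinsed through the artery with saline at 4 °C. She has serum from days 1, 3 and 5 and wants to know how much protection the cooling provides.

Half an hour of warm ischemia injures a rat kidney only mildly, and a cold saline flush can make the damage worse and longer lasting. The benefit of cooling depends on the fluid. Saline is about equally harmful at 4 and 15 °C, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution causes less injury, especially at 4 °C. The student should therefore add a 4 °C HTK group and stop regarding saline as protection. Evidence is limited and laboratories disagree, so she should check by comparing creatinine across all three groups through day 5, testing two-sided.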